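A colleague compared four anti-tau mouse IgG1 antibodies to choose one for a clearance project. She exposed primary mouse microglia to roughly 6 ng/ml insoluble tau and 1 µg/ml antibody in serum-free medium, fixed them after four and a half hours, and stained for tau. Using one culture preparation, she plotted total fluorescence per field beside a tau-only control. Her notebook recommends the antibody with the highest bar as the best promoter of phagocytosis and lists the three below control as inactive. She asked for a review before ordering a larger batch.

The order should wait, because the three rejected antibodies may be the ones that work. Microglia digest tau while they collect it, and the image records only the remainder. Engaging Fcγ receptors favours lysosomal breakdown, so expect an effective IgG1 to remove something like half the signal. When engagement fails, complexes seem to keep entering and persist, giving up to about twice the control level. The highest bar could mark the poorest clearance.

She should repeat the comparison with tau lowering as the score. Tau should be premixed with 0.01–10 µg/ml antibody for 30–45 minutes at 37°C, alongside matched isotype, tau-only and untreated wells. A time course should identify an endpoint with control staining well clear of background, though even an early one may include degradation. Detection needs a non-mouse antibody to a remote epitope.

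Fluorescence per field should give way to S, the tau spot area above background per viable cell. Within each of three preparations, she should calculate R = S(candidate)/S(isotype), then prefer the largest 1 − R across doses.

Each hit then needs three checks, since faint cells might also reflect blocked entry or a covered epitope. First, tau should climb back with an effectorless variant, or with anti-CD16/CD32 applied from 1.5 hours earlier and titrated up to about 3 µg/ml. Recovery with the same variable domains makes masking unlikely. Second, bafilomycin A1 or chloroquine, titrated from one hour earlier with and without antibody, should raise staining. This implicates lysosomes, but basal breakdown is also inhibited, so it isolates neither the antibody's contribution nor uptake. Third, pHrodo-labelled antibody should reach acidic compartments, with tau-free wells accounting for free antibody. Any claim about uptake also needs tau loss measured in the medium.

These expectations rest on limited evidence and may reverse with other cells, isotypes, tau doses or detection methods, so her controls must settle the direction. Even a confirmed hit would not establish complete degradation or benefit in vivo.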